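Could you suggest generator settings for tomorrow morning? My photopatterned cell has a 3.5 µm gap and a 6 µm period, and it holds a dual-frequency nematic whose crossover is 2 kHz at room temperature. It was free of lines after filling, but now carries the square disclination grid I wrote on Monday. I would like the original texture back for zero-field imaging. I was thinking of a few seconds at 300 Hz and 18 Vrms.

That drive will stand the director upright, but the grid may partly reappear afterward, even at high voltage. Begin instead at 6 kHz and about 8 Vrms, and sweep down to 1 kHz over tens of seconds. Near your crossover, strong director fluctuations break up the lines. Stay at 1 kHz until the cell is mostly vertical and clear, then switch off. The best sweep speed is not established, so examine the relaxed cell, also without polarizers, and repeat more slowly if you find patches of grid.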